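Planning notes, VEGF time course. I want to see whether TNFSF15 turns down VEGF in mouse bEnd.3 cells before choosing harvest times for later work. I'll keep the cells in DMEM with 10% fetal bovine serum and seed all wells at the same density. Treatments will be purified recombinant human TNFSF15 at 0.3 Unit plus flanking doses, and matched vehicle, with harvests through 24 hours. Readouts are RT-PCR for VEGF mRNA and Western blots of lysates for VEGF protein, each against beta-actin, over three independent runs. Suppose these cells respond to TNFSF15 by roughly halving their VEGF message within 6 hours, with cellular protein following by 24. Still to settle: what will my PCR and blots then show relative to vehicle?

Lysate blotting works best for abundant proteins that stay inside cells, whereas VEGF is secreted and endothelial cells make modest amounts. The lysate could therefore misrepresent total output. Here, however, the cellular pool itself is assumed to fall, and that is what the blot samples. Washing away serum and using an antibody that recognises mouse VEGF should give a usable signal.

Normalisation relies on beta-actin remaining steady. TNFSF15 can restrain or kill proliferating endothelial cells, and bEnd.3 is a transformed line that need not behave like primary cultures. Still, equal RNA and protein loading corrects for cell number, and actin would have to fall by about half relative to that input to hide the response. This is unlikely, especially by 6 hours.

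A contaminant such as endotoxin could also alter VEGF, and vehicle would not control for it. It would need to cancel a twofold decrease to change the result, and nothing suggests such activity in this purified preparation. Heat-inactivated protein could support attribution later, but the stated response is to TNFSF15 itself.

The PCR should therefore show VEGF relative to actin at roughly half the time-matched vehicle value by 6 hours, about one cycle later by qPCR, or a weaker band if endpoint amplification stays below plateau. The blots should change little early and show a weaker VEGF band by 24 hours, plausibly near half, with actin steady. Harvests at 6 hours for RNA and 24 hours for protein are sensible for later work.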